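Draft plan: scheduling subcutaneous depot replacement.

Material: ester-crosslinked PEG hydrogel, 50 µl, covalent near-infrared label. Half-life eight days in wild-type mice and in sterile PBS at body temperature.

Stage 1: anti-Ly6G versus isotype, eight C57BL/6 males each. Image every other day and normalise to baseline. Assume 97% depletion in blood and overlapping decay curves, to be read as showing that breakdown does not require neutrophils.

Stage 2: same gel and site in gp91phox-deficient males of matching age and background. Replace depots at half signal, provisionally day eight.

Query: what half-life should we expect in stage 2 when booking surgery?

The tempting argument is that neutrophils are dispensable, so their oxidase must be too. I would not lean on that, because overlapping curves could appear even if phagocytes did attack the gel. Depletion in blood can leave neutrophils at an implant, and macrophages, which also use gp91phox, are spared by anti-Ly6G. Stage 1 alone therefore says little about the knockout.

Your PBS result says much more. The gel has the same eight-day half-life with no cells, enzymes or respiratory burst present, so plain ester hydrolysis is enough to account for the rate in mice. The match could be a coincidence, with slower hydrolysis in tissue offset by oxidation, but a small, water-swollen PEG depot sees much the same water, temperature and pH in both settings. That leaves little oxidative contribution for the knockout to remove.

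Could the knockout add a new route instead? These mice can mount exaggerated sterile inflammation, which might bring more enzymes, local acidity or a thicker capsule. However, the gel as described has no protease-cleavable crosslinks, and cells and large enzymes would act mainly at its surface while hydrolysis continues throughout. A sustained pH shift could alter the rate, but I have no good reason to expect a large one across this depot.

As for the readout, the covalent label makes dye washout an unlikely explanation for the decay. Oxidants can bleach some near-infrared dyes, but substantial bleaching should already have made the signal fall faster in wild-type mice than in buffer.

I would expect a half-life of about eight days in stage 2, with reasonably high confidence. Book surgery for day eight and replace at half signal as planned.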